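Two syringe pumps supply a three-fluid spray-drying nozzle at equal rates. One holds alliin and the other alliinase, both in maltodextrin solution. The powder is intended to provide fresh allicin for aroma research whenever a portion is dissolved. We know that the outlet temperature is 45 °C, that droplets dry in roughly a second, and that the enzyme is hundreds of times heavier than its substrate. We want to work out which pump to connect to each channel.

Recoverable allicin depends on the alliin left unreacted after drying. Let squared droplet diameter shrink as d² = d₀² − κt. Comparing shrinkage with a solute's diffusion coefficient D gives Pe = κ/(8D). Slow-moving alliinase has high Pe and gathers at the early-solidifying surface. Alliin has low Pe and reaches the long-wet core. Enzyme sheltered there would therefore consume alliin, sacrificing a fifth or more of the yield for protection it hardly needs. Hence, feed alliin inside and alliinase outside. This transport picture remains unverified, so confirm the choice by assaying both arrangements after rehydration.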